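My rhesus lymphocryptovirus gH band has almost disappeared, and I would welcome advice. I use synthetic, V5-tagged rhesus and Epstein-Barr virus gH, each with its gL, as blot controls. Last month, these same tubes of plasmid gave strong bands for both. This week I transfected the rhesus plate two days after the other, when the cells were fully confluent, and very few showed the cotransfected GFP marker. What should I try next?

Repeat the transfection. The source sequence would be the suspect if the construct had always expressed badly, as expected of RefSeq rhesus gH, where a likely assembly error around residue 614 costs a cysteine while leaving the frame intact. Your very same plasmid preparation expressed well last month, and an error inherited from a database cannot come and go.

Seed healthy cells, transfect both sets together at the density recommended for your reagent, and check GFP the next day. Once transfection looks comparable, blot equal total protein.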